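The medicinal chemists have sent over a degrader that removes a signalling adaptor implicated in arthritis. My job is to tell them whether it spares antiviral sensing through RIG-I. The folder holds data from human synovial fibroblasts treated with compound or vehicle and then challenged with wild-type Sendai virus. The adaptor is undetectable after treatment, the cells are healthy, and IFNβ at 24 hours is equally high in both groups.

A quick "RIG-I is spared" could clear a compound that actually weakens the pathway. Removing a partial contributor can leave the interferon response to wild-type Sendai untouched, so a large signal does not prove this assay could see the damage. The precedent is thin, resting on one adaptor in mouse knockouts, and only a direct test will tell me about drug-treated human cells.

My priority is a broader challenge plate. Compound and vehicle will each meet wild-type Sendai, existing strains defective in the C or V antagonists, Newcastle disease vaccine virus and transfected in vitro-transcribed double-stranded RNA. The Sendai doses and sampling times must match.

From that plate I want IFNα, IFNβ and IL-6, with IκBα mRNA to confirm any NF-κB loss. Alongside IRF3 dimerisation, I will track IRF7-dependent IFNα transcripts, starting early because a deficit may have reversed by 24 hours.

If something drops, I will wash out the compound, let the adaptor return and repeat that stimulus. Until then, I can only tell the chemists that one Sendai condition showed no IFNβ change.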